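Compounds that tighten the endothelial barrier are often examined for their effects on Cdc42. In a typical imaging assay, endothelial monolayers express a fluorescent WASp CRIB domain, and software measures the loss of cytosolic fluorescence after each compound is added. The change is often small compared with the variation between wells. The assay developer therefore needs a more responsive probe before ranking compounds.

Fuse one CRIB domain to dimericTomato, and prepare a second candidate with the fluorescent protein between two CRIB domains. The more obvious improvement, a direct repeat, can put the probe on the plasma membrane before any compound arrives, even when the promoter is weak. Untreated wells then appear activated, and the measurable range probably shrinks. The dimer and sandwich partly prevent this while retaining the benefit of two binding domains.

Repetition may strengthen WASp's weak binding to phosphoinositides, but that explanation is untested, and the effect itself is documented only qualitatively for one construct in HeLa cells. Each candidate should therefore be viewed in untreated monolayers alongside free fluorescent protein, and abandoned if it strongly outlines the cells.

Calibrate the remainder at low expression by recruiting the ITSN1 catalytic region with rapamycin for about five minutes. After background subtraction, depletion equals 100 × (1 − after/before). Rough expectations are 15% for one domain, 20% for the sandwich and 30% for the dimer. Before screening, verify membrane enrichment against a membrane marker and check specificity with Rac and Rho activators.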